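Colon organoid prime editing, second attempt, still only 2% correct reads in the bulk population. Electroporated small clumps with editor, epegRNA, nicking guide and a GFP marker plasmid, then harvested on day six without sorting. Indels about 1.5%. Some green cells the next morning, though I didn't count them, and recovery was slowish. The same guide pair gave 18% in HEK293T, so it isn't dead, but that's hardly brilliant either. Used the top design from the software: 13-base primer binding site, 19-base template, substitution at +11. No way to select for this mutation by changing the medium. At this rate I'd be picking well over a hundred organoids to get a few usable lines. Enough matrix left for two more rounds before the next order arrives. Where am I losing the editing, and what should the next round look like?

You're probably losing most of it at delivery. If only 10% of cells took up the plasmids, 2% overall could mean 20% among those cells, and untransfected cells may outgrow them by day six. The next suspect is the pegRNA, since +11 is fairly distant and 18% in HEK293T is modest. Third is mismatch repair, which is more active in normal colon organoids than in HEK293T.

Before spending matrix, run a quick HEK293T screen. Look for a spacer that nicks closer to the edit, and compare primer binding sites of 10, 13 and 15 bases with templates extending about 8 to 14 bases past it. Where possible, include silent changes that destroy the PAM or sit beside the substitution to evade mismatch repair. Take one such design forward even if it only ties, because HEK293T understates that benefit.

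For the first organoid round, I'd compare the best two designs this way:

- Dissociate actively growing organoids to clusters of roughly five to ten cells, using at least 100,000 cells per condition. Include 10 µM Y-27632 from the day before through recovery.
- Use PEmax with MLH1dn if you can get it, to suppress mismatch repair.
- Measure the GFP fraction and sort at 48 to 72 hours. Plate positives densely in small domes, which helps survival and saves matrix.
- Sequence some sorted and unsorted material around day seven, keeping the rest growing.

If few cells are green but those edit well, delivery was the limit, and you can pick from that culture. At 15% edited reads, 24 to 36 organoids should give several edited lines, mostly heterozygous. If sorted cells remain near 2%, spend the last round on another spacer, or a base editor if the substitution and neighbouring bases suit one.

If indels still rival correct edits after sorting, try a nicking guide specific to the edited sequence (PE3b), so both strands are rarely nicked together. Search NAG PAMs as well as NGG. SpCas9's weak recognition of NAG can be enough, but check that the guide beats the epegRNA alone.

Should sorting kill too many cells, co-electroporate a piggyBac hygromycin marker with transposase and select after recovery. That enriches for transfected cells whatever your mutation, though it leaves an integrated cassette.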